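Seeing embryonic neurons spread evenly over stripes of a guidance protein, one might conclude that they cannot sense it, especially when their neighbours avoid the stripes. Yet they accumulate on stripes made with fivefold more protein. The standard coating probably produces too little signalling to stop them moving.

Yeast can mislead in a related way. Restored wall chitin is detected by sensitivity to the dye calcofluor, but on rich medium a moderate dose can miss partial restoration, which direct chitin measurement reveals. Both assays draw a line that strong cases cross, and lump everything beneath it with zero.

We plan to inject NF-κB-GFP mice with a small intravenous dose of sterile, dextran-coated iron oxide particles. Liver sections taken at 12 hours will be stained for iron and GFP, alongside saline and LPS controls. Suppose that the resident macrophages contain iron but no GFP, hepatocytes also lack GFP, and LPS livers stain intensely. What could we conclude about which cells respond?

The line here is the least GFP that staining can reveal. LPS crosses it, like the repelled neurons or strongly restored yeast, while particle-treated cells could lie anywhere below. We could report no detectable reporter staining, but calling either population unresponsive might erase a real effect. Lungs inflamed by carbon nanoparticles can give just this blank picture, probably because the stain lacks sensitivity. For liver, that remains a possibility to test. The iron establishes only uptake.

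Because we care about this particular dose, measuring more directly, as with chitin, is preferable to strengthening the stimulus. Find the transcriptional peak in whole liver, then purify macrophages and hepatocytes at that time and earlier, using at least four independent preparations per group. Assay Cxcl1, Cxcl2, Tnf, Nfkbia and Nfkbiz by qPCR. Several reproducible increases over saline establish a response regardless of GFP. Report no detectable response only if targets stay flat across times while rising with LPS.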